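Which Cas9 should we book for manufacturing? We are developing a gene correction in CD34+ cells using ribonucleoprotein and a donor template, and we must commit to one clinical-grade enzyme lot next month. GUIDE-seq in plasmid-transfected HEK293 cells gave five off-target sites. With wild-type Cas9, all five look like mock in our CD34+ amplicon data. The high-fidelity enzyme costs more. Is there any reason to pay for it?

You cannot tell yet, because your data show only that five sites lack detectable indels. Plasmid expression usually causes more off-target editing overall, but its hits need not include the sites most susceptible in CD34+ cells. Tag capture can miss rare breaks, and site rankings can shift between systems. Wild-type Cas9 may be editing somewhere you have not looked.

Before ordering, run a genome-wide search such as COSMID with up to three mismatches in the 19 PAM-proximal bases. Merge the results with your five hits, expecting dozens of sites, and keep those that were negative in HEK293. Deep-sequence them all in CD34+ cells edited at the manufacturing dose, with donor-matched mocks. Repeat weak positives in independent donors, ideally including patients.

If nothing exceeds background, wild-type is defensible within that panel and detection limit. If sites are edited, resequence them after using the high-fidelity enzyme. Choose it if those edits fall while on-target indels, template integration and viability hold up. Evidence for that rescue is limited, so test a research-grade lot first.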